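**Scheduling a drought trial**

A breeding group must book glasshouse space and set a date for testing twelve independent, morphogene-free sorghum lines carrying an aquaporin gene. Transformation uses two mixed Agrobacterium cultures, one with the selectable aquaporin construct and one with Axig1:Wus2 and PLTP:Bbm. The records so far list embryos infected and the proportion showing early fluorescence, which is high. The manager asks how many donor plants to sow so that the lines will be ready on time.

Fluorescence counts measure delivery, whereas usable lines arise only when trait-bearing cells receive enough WUS protein from neighbours. Weak Axig1 expression may supply too little, leaving no lines however many donors are sown. The schedule therefore depends on first switching to strong PLTP promoters for both Wus2 and Bbm. Then assume about 0.10 usable events per embryo and a twofold margin: sow enough donors for 12 ÷ 0.10 × 2 = 240 embryos. Evidence for the promoter's role is limited, so confirm the yield in a first batch before fixing dates.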